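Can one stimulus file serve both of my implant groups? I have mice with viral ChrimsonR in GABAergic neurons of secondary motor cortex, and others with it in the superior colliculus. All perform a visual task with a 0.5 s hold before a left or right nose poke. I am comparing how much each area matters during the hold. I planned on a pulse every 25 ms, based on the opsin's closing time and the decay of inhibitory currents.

Give each area its own rate. Those decay times can badly underestimate how long cortex stays suppressed, and your 40 Hz train could inhibit it into the poke, making a movement deficit look like a hold deficit. With 2 ms pulses at 2 mW, try 10 Hz in cortex and 20 Hz in the colliculus, where slower pulsing can leave some activity. Neither value is widely validated. Record in awake mice at half, equal and double those rates, then use each area's lowest fully silencing rate, checking that activity recovers soon after the last pulse.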